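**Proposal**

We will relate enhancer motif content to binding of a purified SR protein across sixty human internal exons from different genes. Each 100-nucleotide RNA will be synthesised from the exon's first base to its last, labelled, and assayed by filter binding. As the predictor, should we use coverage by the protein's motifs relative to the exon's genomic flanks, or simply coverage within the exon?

**Review**

Absolute values from different neighbourhoods invite suspicion, because background can masquerade as a distinctive signal. When the task is telling exons from pseudo-exons, internal density overrates candidates in uniformly favourable regions, and contrast with the flanks does better.

That requires the surroundings to bear on the outcome. These RNAs end at the exon boundaries, and a purified protein can bind only what is in the tube. Two RNAs with equal motif coverage should not receive different predictions because of introns that neither contains.

Take the second option. Calculate the fraction of each complete RNA covered by the protein's motifs, and plot binding against it.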